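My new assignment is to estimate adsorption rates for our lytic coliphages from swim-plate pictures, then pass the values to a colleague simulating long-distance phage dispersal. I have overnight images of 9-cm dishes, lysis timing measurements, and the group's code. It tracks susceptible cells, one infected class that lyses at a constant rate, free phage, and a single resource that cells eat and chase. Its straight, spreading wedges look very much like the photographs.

That resemblance doesn't justify fitting yet. Real wedges can close farther out as unused attractant pulls their flanks together, leaving a thin, steadily traveling infection. Both the single resource and the exponential lysis time can suppress that outcome, so my fitted rates could absorb model error and mislead the dispersal forecast.

I'll first split nutrient from attractant and use L ≈ 1/CV² sequential infection stages, taking CV as the latent period's coefficient of variation. Before handing over rates, I'll check predicted front shapes against a 48-hour recording on an oil-covered 24-cm plate.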